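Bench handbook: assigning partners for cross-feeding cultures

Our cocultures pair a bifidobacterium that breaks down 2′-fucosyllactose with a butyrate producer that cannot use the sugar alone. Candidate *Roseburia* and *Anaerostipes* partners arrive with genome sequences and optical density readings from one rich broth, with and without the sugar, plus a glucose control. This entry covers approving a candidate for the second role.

1. Withhold approval based on flat curves, because a broth can hide oligosaccharide use despite good glucose growth.
2. Check any GH95 fucosidase for a secretion signal, and the genome for a fucosyllactose transporter, before changing media. GH95 casts suspicion on the broth mainly when either is present.
3. Compare the original broth with yeast-Casitone medium, each with no-sugar controls. Some clostridia reveal use there, although these genera may not.
4. Measure remaining sugar against uninoculated medium. Loss with extra growth or fermentation in either broth identifies a user and disqualifies the candidate.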